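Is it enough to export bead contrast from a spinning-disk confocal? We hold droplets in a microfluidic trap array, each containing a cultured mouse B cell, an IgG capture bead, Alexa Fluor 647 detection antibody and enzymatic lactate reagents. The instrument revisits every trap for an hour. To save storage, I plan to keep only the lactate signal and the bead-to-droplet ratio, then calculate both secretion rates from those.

Keep the images and export whole-droplet Alexa Fluor 647 intensity too. B cells combined with lactate reagents can destroy that fluorescence, sometimes in half or so of occupied droplets. When bead and background dim together, their ratio conceals the damage. Traps and confocal optics do not prevent this chemistry, although the evidence is limited to one kit.

Load your most activated culture with and without the reagents, imaging every ten minutes. For each trap, subtract the lowest later intensity from the first, divide by the first and multiply by 100. Flag losses exceeding the median plus three standard deviations of occupied droplets lacking lactate reagents, then rule out focus, tracking and stitching errors.

Check nearby empty droplets for photobleaching, and test cell-free complete mix spiked with lactate. Purely as a diagnostic, see whether 10 mM N-acetylcysteine, applied 30 minutes ahead and in the droplets, removes the excess fading.

Give each condition's flagged percentage and call those IgG values unmeasurable. The remaining cells skew toward low lactate, so compare their secretor frequency and rates with the kit-free loading. Use that loading for population IgG if many traps fade.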